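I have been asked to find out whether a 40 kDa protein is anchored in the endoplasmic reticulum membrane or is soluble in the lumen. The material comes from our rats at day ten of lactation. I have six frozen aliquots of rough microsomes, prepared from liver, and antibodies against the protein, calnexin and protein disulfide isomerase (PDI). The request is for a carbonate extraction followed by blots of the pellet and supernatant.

Is carbonate enough here? It falls short in casein-filled mammary organelles, where it leaves luminal protein that can even float with the membranes. Those call for saponin in a pH 7.4 buffer that dissociates casein micelles. My animals were lactating, but these microsomes came from liver, so they hold no casein and that concern does not apply.

I will proceed as requested, with 0.1 M sodium carbonate for 30 minutes on ice and then ultracentrifugation. As usual, I will confirm that calnexin pellets and PDI is released before interpreting my band.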